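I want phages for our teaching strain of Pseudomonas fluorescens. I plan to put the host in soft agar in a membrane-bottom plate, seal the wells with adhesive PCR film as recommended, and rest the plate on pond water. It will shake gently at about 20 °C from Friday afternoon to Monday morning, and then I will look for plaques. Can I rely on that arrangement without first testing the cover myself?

What am I guarding against? With lambda on E. coli overnight at 37 °C, soft-agar wells give phage under film and none under a loose lid. Broth gives phage under both, though more under film. A lid could therefore cost me a real positive.

My host is an aerobe, but sealed plates yield environmental phages on diverse hosts, aerobes included, over 68 hours at 20 °C and 100 rpm. That is essentially my plan. I can't claim that film beats a lid at this temperature, but I only need a cover that works.

I would check first if I wanted breathable film, no shaking or a particularly oxygen-demanding host. That would mean filming half a plate, lidding the rest, and standing it on a known phage. I would then see which cover let host wells rise furthest above host-free wells, which show diffusion alone.

None of those changes is in my plan. I will press the film down over every well, set the shaker to 100 rpm and start on Friday.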